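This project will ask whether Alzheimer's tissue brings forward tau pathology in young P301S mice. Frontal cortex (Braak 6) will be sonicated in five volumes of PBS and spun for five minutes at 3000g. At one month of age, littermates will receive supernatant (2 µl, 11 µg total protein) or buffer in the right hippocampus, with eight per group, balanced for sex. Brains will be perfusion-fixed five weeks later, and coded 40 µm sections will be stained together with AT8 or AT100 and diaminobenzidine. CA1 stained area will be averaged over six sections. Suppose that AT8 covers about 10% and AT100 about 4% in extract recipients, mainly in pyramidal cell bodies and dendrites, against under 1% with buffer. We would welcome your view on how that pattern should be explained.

Let's first ask whose tau we are staining. A low-speed supernatant of Braak 6 cortex contains phosphorylated tau aggregates that both antibodies recognise, so leftover inoculum could in principle give a signal. But we injected only 11 µg of total protein, of which tau is a small fraction, and allowed five weeks for clearance. To explain the result, that remnant would have to persist with its epitopes intact and fill neurons across a tenth of the sampled CA1 area. We would expect residue mainly near the needle track, in extracellular deposits or phagocytes. Widespread filling of pyramidal cell bodies and dendrites fits accumulation of the host's own tau much better.

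Next, could injury or inflammation simply have increased phosphorylation? Buffer recipients had the same needle and volume, and their staining is under 1%, as we would expect in P301S mice only about nine weeks old. Buffer does not control for other components of human brain, and AT8 alone can rise with reversible stress. However, AT100 is much more closely associated with aggregated tau, and it covers about 4%. A nonspecific reaction lasting five weeks and producing both signals is a much less likely explanation than seeding in neurons that overexpress aggregation-prone tau.

We should therefore read the pattern as the Alzheimer's extract bringing forward tau pathology in the host, most likely because seeds entered CA1 neurons and templated aggregation of their P301S tau. The larger AT8 area fits its detection of both early and established pathology, with AT100 marking a more advanced subset. A tau-depleted extract would let us attribute the effect formally to tau in the inoculum, but the present comparison already supports the acceleration that the project asks about.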